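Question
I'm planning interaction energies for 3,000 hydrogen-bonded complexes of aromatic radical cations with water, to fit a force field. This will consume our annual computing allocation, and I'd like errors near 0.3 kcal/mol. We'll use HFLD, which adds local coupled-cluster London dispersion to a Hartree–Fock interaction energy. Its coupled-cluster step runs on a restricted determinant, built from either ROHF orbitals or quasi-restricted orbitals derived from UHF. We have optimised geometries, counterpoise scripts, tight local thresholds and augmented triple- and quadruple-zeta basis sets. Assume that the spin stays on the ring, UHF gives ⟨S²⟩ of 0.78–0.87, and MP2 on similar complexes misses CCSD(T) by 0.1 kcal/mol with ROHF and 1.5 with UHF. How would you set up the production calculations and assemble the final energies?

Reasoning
The MP2 figures tempt me to use ROHF throughout, but do they transfer? Spin contamination badly distorts second-order perturbation theory, so the 1.5 kcal/mol error could lie mostly in the correlation term. HFLD does not use that term. The comparison therefore cannot tell me which Hartree–Fock interaction energy is better.

That choice matters unusually here. Full coupled cluster largely repairs its reference through orbital relaxation and correlation, whereas HFLD adds only dispersion, so reference errors pass straight into the answer. The quasi-restricted determinant is not variationally optimised, and its energy penalty need not cancel between complex and monomer. Simply subtracting the default totals could thus spoil the dataset. ROHF is optimised but omits spin polarisation. UHF includes it, at the risk that contamination changes on binding. With the spin staying on the ring and ⟨S²⟩ only moderately raised, I expect much of that contamination to cancel.

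Nothing obliges me to take both terms from one determinant. Dispersion should depend only weakly on the orbitals chosen, so I can calculate it once and attach it to either mean-field interaction energy. Charge migration is excluded by assumption, while the basis sets, counterpoise scripts and tight thresholds should handle the numerical errors.

The remaining threat is HFLD itself. Hartree–Fock overestimates water's dipole by roughly seven percent, which matters beside a cation, and other omitted correlation effects may or may not compensate. I would not bet the allocation on reaching 0.3 kcal/mol untested.

My production recipe is the counterpoise-corrected UHF interaction energy at quadruple zeta, plus dispersion from quasi-restricted orbitals extrapolated from triple and quadruple zeta, with the quasi-restricted reference energy discarded. Before launching, I would compare about twenty small, varied complexes spanning the ⟨S²⟩ range against basis-set-limit CCSD(T), also assembling them with the cheap ROHF term. I am confident about separating the terms, but only moderately confident that UHF wins. I would substitute ROHF if it clearly does better, and release the allocation only if the chosen sum meets the target.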